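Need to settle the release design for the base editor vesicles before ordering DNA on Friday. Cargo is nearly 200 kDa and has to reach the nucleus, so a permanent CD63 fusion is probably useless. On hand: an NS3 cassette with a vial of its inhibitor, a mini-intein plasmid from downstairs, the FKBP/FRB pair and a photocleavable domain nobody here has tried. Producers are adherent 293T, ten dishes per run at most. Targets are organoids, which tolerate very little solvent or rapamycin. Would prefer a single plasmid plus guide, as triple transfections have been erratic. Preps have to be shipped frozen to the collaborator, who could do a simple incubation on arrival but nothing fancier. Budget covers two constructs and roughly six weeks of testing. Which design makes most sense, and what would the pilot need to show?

I would use the mini-intein, provided it is a variant engineered for C-terminal cleavage rather than splicing, so check that before Friday. It needs no drug or equipment. NS3 can also run drug-free but may load less free cargo, FKBP/FRB brings rapamycin and another component, and photocleavage needs optimising.

You will probably also need a fusogen for endosomal escape. I would order CD63-intein-editor with VSV-G expressed from the same plasmid, and a direct VSV-G-intein-editor fusion. Both need only the guide plasmid alongside. Keep the nuclear localisation signals on the released editor.

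The pilot should show the following:

- In weeks one and two after the DNA arrives, purified vesicles contain full-size free editor that resists proteinase K unless detergent is added. Blot lysates too, since premature cleavage is the main risk.
- By week four, sequencing shows dose-dependent editing in 293T cells, with no-guide and no-anchor controls to expose background and plasmid carryover.
- By week six, material frozen at -80°C edits organoids without toxicity, at a dose that ten dishes can supply. Agree the required editing level beforehand.

Plan for the collaborator to thaw and use the preps directly, since intein and NS3 cleavage both appear to stall once vesicles are isolated. You can check this for your editor by blotting thawed aliquots with and without incubation at 37°C. Treat organoids as fragments before embedding, since matrix impedes access.

If the intein is unsuitable or cleaves too early, fall back on NS3 without inhibitor. Its cleavage appears slow enough to allow both loading and release, whereas cargo loaded under inhibitor tends to stay tethered after washout.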